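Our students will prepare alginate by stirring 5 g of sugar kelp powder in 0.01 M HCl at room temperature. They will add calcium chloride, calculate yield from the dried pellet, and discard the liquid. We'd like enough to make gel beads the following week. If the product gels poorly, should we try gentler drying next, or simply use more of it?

Both fixes assume that everything collected is the substance you want. An unselective measure pools all its contributors, and can look healthy when the intended one is nearly absent. Dilute bacterial cultures supplied with benzene and nitrate can make plenty of nitrite before touching the benzene, probably by using vitamins in the medium, so nitrite reports degradation that hasn't begun.

Your pellet could similarly report alginate that never left the kelp. You would then blame damaged polymer for what is really a shortage.

Very dilute acid releases fucoidan but little alginate. The calcium pellet can contain more fucose than mannuronic acid, and weigh many times as much as its alginate. Keep the liquid too, because alginate can escape calcium, and precipitate it with ethanol. Have both solids hydrolysed alongside a known alginate and analysed for mannuronic acid, guluronic acid and fucose. If both are poor in the two acids, switch to acid pretreatment, carbonate extraction and reprecipitation, and verify that product's composition before the class.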